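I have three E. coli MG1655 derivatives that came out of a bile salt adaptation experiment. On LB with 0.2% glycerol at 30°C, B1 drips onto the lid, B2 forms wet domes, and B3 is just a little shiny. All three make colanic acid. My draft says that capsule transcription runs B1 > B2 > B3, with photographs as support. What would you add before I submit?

Replace that claim with a description of the colonies, and call the expression order undetermined for now. Dripping growth can mean that polymer is being shed. B3 might keep its polymer attached while transcribing the genes much more strongly than B1.

To find out, grow all three and MG1655 in the same medium at 30°C, sampling exponential and stationary cultures. Before collecting RNA, spin 1 ml at 3,300 × g for 10 minutes and divide the turbidity at mid-depth by the starting value. A ratio well above the parent's warns that decanting would discard cells you need. In that case, lyse whole culture for every strain.

Run RT-qPCR for wza, with rprA as a second indicator of Rcs activity. Normalize to 16S rRNA and then MG1655, and report an order for each phase.

To explain the photographs, measure polymer fucose in whole culture and in cell-free liquid obtained by hard centrifugation. Cell-free divided by total gives the shed fraction.

Do not presume that B3 will win. Evidence linking strong activation to anchoring is thin, so let your transcripts decide.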